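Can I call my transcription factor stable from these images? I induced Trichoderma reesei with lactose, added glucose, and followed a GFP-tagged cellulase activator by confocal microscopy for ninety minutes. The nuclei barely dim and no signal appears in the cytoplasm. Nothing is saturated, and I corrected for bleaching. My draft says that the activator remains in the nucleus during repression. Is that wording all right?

Not yet. GFP can survive its partner's destruction and appears to leave Trichoderma nuclei poorly, so your images could look identical while the activator disappears. Freeze biomass at each imaging time, extract cold with protease inhibitors, and run an equally loaded anti-GFP Western that retains free GFP, about 27 kDa. Divide full-length signal by all GFP-specific signal. If that fraction stays high, brightness is a fair proxy. Otherwise follow the loading-normalized full-length band, using nuclear fractions for nuclear claims. Meanwhile, write that fluorescence persisted and the amount of intact activator is undetermined.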